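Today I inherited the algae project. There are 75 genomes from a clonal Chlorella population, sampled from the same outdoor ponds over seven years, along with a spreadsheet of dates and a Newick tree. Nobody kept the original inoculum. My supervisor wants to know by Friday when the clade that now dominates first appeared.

Without the inoculum, I don't know the root. My reflex is TreeTime, but its regression rooting treats related tips as independent, and a bad root would distort the branch durations. Perhaps a third of fits made that way fail diagnostics, whereas correctly rooted ones hardly ever do. I'll therefore convert lengths to substitutions and run BactDating with `model="poisson"` and `updateRoot=TRUE`, letting the dating itself locate the root. The evidence is only from simple simulations, and ponds may behave differently, so I'll put the fit through DiagnoDating before Friday.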